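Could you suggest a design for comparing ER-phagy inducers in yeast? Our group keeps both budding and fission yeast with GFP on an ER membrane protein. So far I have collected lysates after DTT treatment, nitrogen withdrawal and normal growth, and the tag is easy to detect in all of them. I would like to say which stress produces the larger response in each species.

The standard calculation, free GFP / (free GFP + full-length protein), can understate the DTT response enough to swap the order. It depends on vacuolar proteolysis, which DTT can suppress. Use your lysates to describe processing, and base the ranking on fresh cultures left untreated, given 10 mM DTT or starved, initially for 12 hours.

In both species, image the reporter with a vacuole lumen marker. After background subtraction, calculate vacuolar GFP / whole-cell GFP and deduct the untreated result. Interpret this cautiously, as it lacks validation and responds to vacuolar pH.

For fission yeast, add electron microscopy of a fusion mutant such as fsc1Δ. Score autophagosomes with a membrane ring inside, per cell, across more than 50 cells per condition. Counting every autophagosome would mix in bulk autophagy. Judge the treatments on capture and delivery together.

For budding yeast, rely on delivery, seen by fluorescence or electron microscopy. DTT-induced ER whorls reach its vacuole without autophagosomes or core Atg proteins, so autophagosome counts would miss them.

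Each ranking applies only to the dose and time tested.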